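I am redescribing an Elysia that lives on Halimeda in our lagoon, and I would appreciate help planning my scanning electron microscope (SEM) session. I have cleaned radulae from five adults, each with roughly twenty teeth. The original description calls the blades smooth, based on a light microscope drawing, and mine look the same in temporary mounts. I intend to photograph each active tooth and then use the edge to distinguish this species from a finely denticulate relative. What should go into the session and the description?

Book enough time to examine each radula from end to end, because coverage matters most here. Smooth and denticulate teeth can share a radula without following tooth age. An old descending tooth may have denticles even though the active one is smooth, so your five photographs could all miss them.

1. Lay each radula on its side, exposing the cutting edges of both limbs. Take an overview and number the teeth in both directions from the active tooth.
2. Take SEM close-ups along the full edge of every accessible, fully formed tooth. Cover the ascending limb, the active tooth and the entire descending limb, and keep going even if the first several match.
3. Log each tooth's position, damage and state: denticulate, smooth or unscorable. Tilt the stage before calling anything smooth. A hidden, dirty or broken edge is unscorable.
4. Give the number of denticulate teeth out of those scorable for each limb of each adult. One clearly denticulate tooth establishes that the animal makes denticles.
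5. If an animal has both states, write "smooth or finely denticulate within one radula" and figure both with their positions. Write "smooth" only if neither limb shows denticles, and state your coverage and resolution.

Compare all five adults before offering a cause. Wear is supported if unused teeth are consistently denticulate and used ones smooth, but it cannot account for smooth, fully formed teeth that have never been used. If the states are scattered, say so and leave the cause open. Evidence on mixed radulae is sparse, and their frequency and cause are unknown, as is the reliability of unused teeth alone.

Treat the original description and your temporary mounts as unconfirmed, since light microscopy can miss fine denticles. If edges vary within individuals, they cannot carry the diagnosis alone. Compare tooth tip shape, pericardium, dorsal sinuses, reproductive anatomy and DNA with those of the relative.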